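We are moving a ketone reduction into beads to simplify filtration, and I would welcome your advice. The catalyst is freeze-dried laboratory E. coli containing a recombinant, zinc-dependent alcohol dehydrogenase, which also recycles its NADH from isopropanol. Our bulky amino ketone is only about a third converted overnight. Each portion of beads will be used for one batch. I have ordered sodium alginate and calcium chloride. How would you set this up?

Add zinc chloride to your order, because defaulting to calcium could cost you conversion. With Candida parapsilosis, whose reductase also contains zinc, fresh zinc-gelled beads can push slow amino ketones substantially further. Toxicity may matter little when one enzyme handles both reduction and cofactor recycling, and zinc's poorer durability on reuse will not affect single batches. However, the mechanism is unproven and transfer to E. coli is untested, so compare both ions directly.

Dissolve 0.8 g alginate in 40 mL water at 50 °C, cool, and stir for an hour with 4 g dried cells in 20 mL water. Drip half into each chloride solution, chilled and at 2% w/v, making 1.5–2 mm beads. After 12 hours, rinse three times with 50 mM Tris, pH 7.5.

Shake at 30 °C using 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol. Include free cells at matching biomass and substrate concentration. Sample at 2, 4, 8 and 24 hours, and adopt zinc if it leads with acceptable enantiomeric excess.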